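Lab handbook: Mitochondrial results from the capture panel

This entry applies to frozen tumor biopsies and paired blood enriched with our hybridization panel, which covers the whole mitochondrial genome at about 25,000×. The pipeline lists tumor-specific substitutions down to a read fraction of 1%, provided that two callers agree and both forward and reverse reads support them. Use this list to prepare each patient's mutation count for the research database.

1. Count only variants above 5% by default, because systematic errors can pass all the pipeline's filters, however deep the run.
2. Split the remainder into 1–2%, 2–3% and 3–5% bins, since crowding near 1% can signal overcounting.
3. Compare each bin's substitution spectrum with that above 5%. Surplus T>G or fading strand asymmetry suggests artifacts.
4. Lower the cutoff only when all added bins match. Evidence for 5% is limited, and our panel may behave differently.
5. Record abnormal bins as unresolved, because they may also contain real mutations.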